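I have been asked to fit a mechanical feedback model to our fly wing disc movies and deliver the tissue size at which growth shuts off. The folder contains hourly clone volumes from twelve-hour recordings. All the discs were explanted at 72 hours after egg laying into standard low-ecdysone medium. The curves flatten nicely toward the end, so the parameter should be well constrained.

Before fitting, I need to know whether that parameter would merely describe our medium. Discs this young can slow in it while looking intact, possibly because extracellular adenosine inhibits proliferation. I will request sibling cultures with 8.3 ng/ml adenosine deaminase or vehicle, starting at dissection, and compare late volume growth and mitoses. The benefit is only qualitatively established, so we need our own check. If the enzyme extends growth, I cannot call the old plateau an intrinsic size limit. Otherwise, I will examine oxygen, compression and insulin signalling next.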